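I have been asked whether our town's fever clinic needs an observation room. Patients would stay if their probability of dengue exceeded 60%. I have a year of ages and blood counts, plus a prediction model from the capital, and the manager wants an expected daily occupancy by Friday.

Occupancy depends on calibrated probabilities, and those depend on our dengue prevalence. I could estimate it by expectation-maximisation, but that would read any quirk of our analyser or patients as a change in disease. Averaging predictions would drag me towards the capital's rate. I need representative laboratory diagnoses, or about 400 consecutive patients tested for ±5 percentage points. Then I will add local minus training log odds of dengue to each prediction's log odds, check calibration and count patients above 60%. Friday's answer will be a range across plausible seasonal prevalences.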